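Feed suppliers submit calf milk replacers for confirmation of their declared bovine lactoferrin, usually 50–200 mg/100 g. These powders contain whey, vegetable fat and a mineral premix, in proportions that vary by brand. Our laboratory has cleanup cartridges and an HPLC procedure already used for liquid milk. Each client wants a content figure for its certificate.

Most analysts would borrow the milk procedure and trust its standard curve. That curve cannot detect protein left in the solids or lost because calcium inhibited heparin capture.

1. Spike each brand near its declared content, because recovery depends on the product. Laboratories report conflicting recoveries for some dairy powders, without a known cause.
2. Extract spiked and untouched portions twice with warm 0.2 M phosphate, pH 8, which is often enough. Complete the heparin cleanup and HPLC.
3. Express the difference between results as a percentage of the spike. Retain the buffer at 90% or above.
4. Otherwise, prepare fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. They aid release and capture best together, and binding withstands this urea level.
5. Set pH 6.0 last, since the mixture performs worse towards pH 8.
6. Consider pooling two or three extractions below 100 mg/100 g to collect residual protein.
7. Recheck recovery before certifying, because this recipe comes from one laboratory's work on dairy foods and may not transfer to feeds.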